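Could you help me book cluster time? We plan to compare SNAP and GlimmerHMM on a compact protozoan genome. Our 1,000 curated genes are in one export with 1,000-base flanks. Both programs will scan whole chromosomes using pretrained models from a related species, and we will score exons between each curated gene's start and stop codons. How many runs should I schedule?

One export alongside two programs made me pause, since a common setting can flatter whichever candidate happens to work best near it. When these finders are trained, flank length can count for as much as the number of genes and needs choosing separately for each. SNAP can lose ten exon points with 1,000 bases instead of 250, while GlimmerHMM hardly changes.

For that to happen, though, the programs must learn from the flanks. Yours arrive already trained and will read whole chromosomes. Your export only supplies the answer key, and its flanks lie outside the scored regions.

Schedule two runs, one per program, and keep the export as it is. Count an exon as correct when both boundaries match, and report sensitivity and specificity for those two pretrained models.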